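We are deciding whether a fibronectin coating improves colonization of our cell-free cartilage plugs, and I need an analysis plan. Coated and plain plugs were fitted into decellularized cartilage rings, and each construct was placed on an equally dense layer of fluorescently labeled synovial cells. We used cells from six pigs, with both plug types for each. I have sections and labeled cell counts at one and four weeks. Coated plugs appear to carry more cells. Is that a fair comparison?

Your counts arise when labeled synovial cells leave the layer beneath the construct, attach to the plug and perhaps divide. With living cartilage, weeks of culture can add another supply, since resident chondrocytes seem to escape as the articular surface breaks down. Support for that is mixed across labs, so test it by scoring erosion if you ever use live rings. Decellularized rings have no chondrocytes to release, which makes your ordinary comparison appropriate.

Keep the observer unaware of coating, and sample sections at the same positions in every plug. Tally labeled cells on the edge and in the interior separately, dividing by edge length and section area respectively. Reduce the sections to one value per construct for each measure, and average any replicate constructs. At each time, subtract plain from coated for each pig, then report the mean of the six differences with a confidence interval.

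If coated plugs consistently carry more cells, conclude that the coating improves colonization in this system. That gain may include attachment, survival and proliferation as well as migration.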